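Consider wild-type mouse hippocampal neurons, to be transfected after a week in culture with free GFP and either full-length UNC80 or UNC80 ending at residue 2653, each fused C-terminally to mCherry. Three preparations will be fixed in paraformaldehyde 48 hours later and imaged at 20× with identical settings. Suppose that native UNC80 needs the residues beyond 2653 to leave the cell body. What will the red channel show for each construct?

Your red channel reports where each fusion protein goes, while free GFP outlines the whole transfected neuron, so you can tell a neurite lacking UNC80 from a neurite that is simply absent. The question is whether the fusions will behave as the native protein would.

Because these neurons are wild type, I'd first consider whether endogenous UNC80 could carry the truncated protein out of the soma. That would require the two to associate and travel together in substantial amounts. The NALCN complex contains a single UNC80, paired with UNC79, so there is no obvious route for such rescue, and the overexpressed protein would probably outnumber any endogenous carrier.

The mCherry also sits next to the region needed for export and could mask it, leaving both constructs in the soma. But the requirement lies somewhere in a stretch of roughly 600 residues, and nothing here suggests that it depends on a free C-terminus. A tag is unlikely to disable it.

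Finally, UNC80 is very large, so expression may be modest and thin processes dim at 20×. Forty-eight hours should be enough for transport well into the dendrites, although the finest distal branches may be hard to see. Comparing neurite-to-soma red intensity along GFP-traced processes, in cells of similar somatic brightness, will keep expression differences from looking like a trafficking defect.

I expect full-length UNC80–mCherry to appear in the cell body and extend into the neurites, most clearly the dendrites, with the soma probably still brightest. The construct ending at residue 2653 should be red in the cell body, perhaps spilling slightly into the bases of the processes, with little or no signal further out, even though GFP shows that those processes are present.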